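Bathe an intact Hydra in gadolinium and its surface cells display many more of the actin cups with which they swallow fluid. Dye-filled vesicles show no detectable rise. Perhaps the cups stall, or perhaps the dye is hidden. Either way, planning from cup counts leaves you with too few animals.

Microchannels cast in a water-softening composite mislead their makers too. They look excellent when peeled from the mould, then lose much of their depth on soaking and sealing, so predicted flow is too high. Each forecast assumes that something seen midway will survive the remaining steps.

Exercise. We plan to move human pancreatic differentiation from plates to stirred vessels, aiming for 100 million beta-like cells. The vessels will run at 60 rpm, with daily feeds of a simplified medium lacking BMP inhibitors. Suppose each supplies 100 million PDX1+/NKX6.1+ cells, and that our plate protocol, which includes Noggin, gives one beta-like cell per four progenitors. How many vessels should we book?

Solution. The arithmetic says four, but it carries a conversion rate over to intermediates made in a different way. Equal numbers at an early stage can conceal very unequal prospects. The progenitors correspond to cups or open channels, and beta-like cells to vesicles or working devices. Four vessels could fall far short.

The specific concern is that, without BMP inhibition, double-positive cells can carry an intestinal program that accompanies very poor endocrine yield. Whether they do so in these vessels needs testing. Run a pilot with and without 50 ng/mL Noggin throughout stages 2–4, and record the CDX2+ share of double-positive cells. A low share cannot justify the old conversion rate, since brief early LDN193189 also achieves that with no endocrine benefit. Induce both arms identically, then divide 100 million by the better arm's measured C-peptide+/NKX6.1+ cells per vessel, allowing extra for variation between runs.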